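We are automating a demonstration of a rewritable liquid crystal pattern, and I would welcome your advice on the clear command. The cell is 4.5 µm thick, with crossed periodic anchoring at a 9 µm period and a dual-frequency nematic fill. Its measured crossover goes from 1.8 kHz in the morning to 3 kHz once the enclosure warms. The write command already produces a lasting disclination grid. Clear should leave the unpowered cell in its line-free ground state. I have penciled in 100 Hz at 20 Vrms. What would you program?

I would program a falling frequency ramp followed by a hold. Your fixed 100 Hz drive can make the cell look clear while powered, yet leave enough of the network's structure for some grid to reform afterward. Using 20 Vrms does not guarantee otherwise.

Set about 8 Vrms and ramp from 9 kHz to 1 kHz at constant amplitude, initially over half a minute. The essential part is passing through crossover, where vigorous director fluctuations disrupt the lines. This range covers both your cool and warm values, whereas a single frequency could miss. Next, remain at 1 kHz until the cell is mostly upright and without lines, and then cut the output.

These timings are starting guesses, since the method has only qualitative support. Cycle the unit both cold and warm, and inspect after it relaxes unpowered. Remove the polarizers for one look, as they can conceal lines. An occasional domain boundary is fine. If periodic patches remain, lengthen the ramp or add a little voltage, bearing in mind that extra heating pushes the crossover upward.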